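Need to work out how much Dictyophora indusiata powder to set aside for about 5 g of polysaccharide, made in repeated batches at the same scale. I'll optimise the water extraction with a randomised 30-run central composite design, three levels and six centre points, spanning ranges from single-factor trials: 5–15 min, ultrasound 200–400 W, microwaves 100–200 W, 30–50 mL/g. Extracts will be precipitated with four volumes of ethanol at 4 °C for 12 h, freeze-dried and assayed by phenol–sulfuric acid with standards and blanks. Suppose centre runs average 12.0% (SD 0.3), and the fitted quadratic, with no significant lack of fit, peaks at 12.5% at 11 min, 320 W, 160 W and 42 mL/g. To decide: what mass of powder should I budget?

The budget depends on whether the reported yield describes material actually recovered. Some polysaccharide stays in the mushroom residue, some short chains remain in the ethanol, and some precipitate is lost in transfers. All of these losses occur before the assay, so a yield expressed per gram of starting powder already includes them. Repeating batches at the same scale also preserves the ultrasound and microwave energy delivered per gram, so no further recovery or scale-up correction is needed.

At the assay, phenol–sulfuric acid counts any small sugars carried into the pellet, and its response varies between sugars. However, free sugars mostly remain in 80% ethanol, and a glucose standard is reasonable for this glucan-rich material. Protein and salts add to the dried weight but contribute little colour. The figure is therefore a fair measure of polysaccharide in a crude preparation, whose total weight will be somewhat greater.

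The quadratic could also overstate its peak, since a nonsignificant lack of fit does not prove its shape correct. Yet the optimum lies well inside the tested ranges and close to the centre of 10 min, 300 W, 150 W and 40 mL/g, where six runs directly gave 12.0%, with a standard error of about 0.12 percentage points. Even if the entire predicted gain were illusory, the requirement would move only from 5/0.125 = 40 g to 5/0.120 = 41.7 g. A yield of 11.4%, two standard deviations below the centre mean, would need about 44 g.

A budget of about 45 g of the same powder lot is sufficient, with 40 to 42 g expected to deliver the 5 g. Batches can be run at 11 min, 320 W, 160 W and 42 mL/g, using about 1.9 L of water and up to 7.6 L of ethanol overall. Powder for the optimisation runs is additional.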